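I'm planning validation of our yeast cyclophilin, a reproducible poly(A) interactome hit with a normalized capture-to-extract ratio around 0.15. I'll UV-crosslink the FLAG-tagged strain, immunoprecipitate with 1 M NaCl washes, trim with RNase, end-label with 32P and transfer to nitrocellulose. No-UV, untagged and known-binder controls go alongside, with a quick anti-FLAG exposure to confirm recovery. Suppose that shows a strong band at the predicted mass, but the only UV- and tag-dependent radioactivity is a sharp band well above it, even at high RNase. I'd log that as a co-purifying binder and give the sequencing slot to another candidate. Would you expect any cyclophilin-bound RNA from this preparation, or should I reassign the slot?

A capture-to-extract ratio of 0.15 is not a bound fraction, but it is compatible with weak binding, indirect capture, or binding by a small subpopulation of the cyclophilin. That last possibility matters because the blot and the autoradiograph measure different things. A quick anti-FLAG exposure shows where most of the protein runs, whereas 32P can reveal a tiny fraction carrying RNA.

What could sit well above the predicted mass? Incompletely trimmed RNA should give a smear that moves down with more RNase, so a persistently sharp band argues against that. Tag dependence excludes ordinary bead background, and UV dependence argues against direct protein phosphorylation during labelling. The band probably is a protein crosslinked to RNA.

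Must it be a different protein? A partner would have to survive 1 M NaCl, which some complexes do. But cyclophilin conjugated to ubiquitin or SUMO, or trapped in a covalent dimer, would survive those washes too, and would carry the tag. If that rare form did the binding, you would see exactly this pattern, with the upper species too scarce for a short western exposure. None of the planned controls separates these explanations.

Would a longer exposure settle it? An upper FLAG band would be suggestive, but comigration would not establish identity, and its absence could still reflect sensitivity. The more useful question is whether the radioactivity stays with the tag once noncovalent interactions are destroyed.

So the preparation could contain cyclophilin-bound RNA, and I would hold the slot for one denaturing repurification. Heat the labelled eluate in about 1% SDS, dilute it into buffer with excess nonionic detergent, and recapture with anti-FLAG, running bound and unbound fractions together. If the upper radioactive band is recaptured, it is covalently attached to the cyclophilin, so keep the slot and sequence RNA excised from that position. If it stays unbound while the FLAG protein is efficiently recovered, log it as a co-purifying binder and reassign the slot.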